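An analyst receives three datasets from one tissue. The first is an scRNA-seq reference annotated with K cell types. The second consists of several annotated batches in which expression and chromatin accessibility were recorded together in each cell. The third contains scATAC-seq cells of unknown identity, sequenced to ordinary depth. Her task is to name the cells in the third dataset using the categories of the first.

In single-cell ATAC data, most peaks have no reads in a given cell, even where the chromatin is open.

**Question 1. Which accessibility features should she start with, and why?**

She should start with gene activity, commonly the fragment count over a gene's body and the 2 kb upstream. Peaks are tempting because they include distal enhancers, and the paired cells can link the assays without any features in common. However, each peak says very little about a single cell. Combining counts by gene can lower misclassification, apparently because the reduction in sparsity outweighs the detail given up. This is her most consequential choice.

**Question 2. How do the labels reach the unknown cells?**

They pass through the paired cells, called the bridge. She builds gene activity matrices Z_bridge and Z_query with the same intervals and normalization. She writes the reference labels as Y, using +1 for membership and −1 otherwise, and fits Y ≈ X_ref B to normalized RNA by partial least squares, cross-validating the number of components from a starting value of K. Rescaling X_bridge B gives continuous scores S, which become the response in a second such fit, S ≈ Z_bridge C. Each unknown cell takes the type with the largest rescaled value in Z_query C. Alternatively, she can derive Seurat's bridge ATAC reduction from Z_bridge and project the query into it.

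**Question 3. How can she tell whether she chose well?**

She must test it, because the supporting evidence is slim, mainly concerns broad types and does not prove that sparsity is responsible. After harmonizing label categories, she makes each paired batch the bridge in turn and classifies the rest from accessibility only. For each input, she calculates balanced error by averaging the misclassification rates of the types. Peaks could come out ahead if coverage is deep, peaks are well selected or the types differ chiefly at enhancers.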